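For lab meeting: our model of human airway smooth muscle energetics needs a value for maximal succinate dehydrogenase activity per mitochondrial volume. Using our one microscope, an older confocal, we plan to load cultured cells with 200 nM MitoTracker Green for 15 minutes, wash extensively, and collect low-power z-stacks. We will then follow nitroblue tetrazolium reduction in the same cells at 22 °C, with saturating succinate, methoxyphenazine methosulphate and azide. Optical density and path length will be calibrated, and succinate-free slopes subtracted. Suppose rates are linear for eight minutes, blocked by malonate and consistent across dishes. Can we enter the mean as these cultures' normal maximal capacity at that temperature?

To call this normal capacity, I need the assay to measure succinate dehydrogenase and the enzyme to be unharmed when the assay starts. Malonate sensitivity and succinate-free subtraction support the first requirement. Azide blocks respiration, but methoxyphenazine methosulphate carries electrons to the tetrazolium without needing cytochrome oxidase. Any swelling these reagents cause comes after my volume measurement. Accumulating formazan could impede the reaction, but eight linear minutes argue against that, and 22 °C is the temperature I am claiming.

That leaves what happens to the cells beforehand. MitoTracker Green is a lipophilic cation that concentrates in mitochondria, so 200 nM in the bath can mean orders of magnitude more around the enzyme. Its chloromethyl groups react covalently with protein thiols, so extensive washing will not undo the exposure. Succinate dehydrogenase faces the matrix and is sensitive to thiol modification. The z-stack then excites the dye beside an enzyme with oxidisable iron-sulphur centres. Low power limits photodamage but does nothing about alkylation.

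I do not know whether this loading measurably inhibits the enzyme, and my checks could not tell me. If a fixed fraction were inactivated, the remainder would still give linear, malonate-sensitive rates, consistent across identically treated dishes. The error would pass straight into the model as a low absolute capacity.

I can test this on the same microscope by comparing stained, scanned cells with sister cultures given neither dye nor scan. Since the latter have no mitochondrial volume measurement, I would compare calibrated rates per cell, as sister cultures should have the same average mitochondrial content. Agreement would clear the original value. If the untreated cells are faster, I would divide their mean rate by the mean mitochondrial volume of their stained sisters.

Until that comparison is done, the mean risks underestimating normal capacity, and I will not enter it as such.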